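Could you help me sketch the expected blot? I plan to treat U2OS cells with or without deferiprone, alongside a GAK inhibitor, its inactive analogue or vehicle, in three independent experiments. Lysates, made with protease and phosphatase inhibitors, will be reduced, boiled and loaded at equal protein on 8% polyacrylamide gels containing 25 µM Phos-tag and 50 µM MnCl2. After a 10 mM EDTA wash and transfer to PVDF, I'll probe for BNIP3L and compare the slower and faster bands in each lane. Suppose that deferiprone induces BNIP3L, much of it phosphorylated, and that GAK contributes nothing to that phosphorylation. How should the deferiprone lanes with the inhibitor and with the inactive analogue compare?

Phos-tag retards phosphorylated BNIP3L, so the split between slower and faster bands reflects the balance of phosphorylation, dephosphorylation and turnover. If GAK contributes nothing to that phosphorylation, blocking it gives no direct reason for the split to move.

One concern is that a slow band could be something else, particularly since BNIP3L forms SDS-resistant dimers and antibodies can cross-react. To hide a real difference, such material would have to dominate the slow signal, and to create one, it would have to respond differently to the two compounds. Neither is likely when much of the induced protein is phosphorylated. Treating an aliquot with lambda phosphatase, after removing the phosphatase inhibitors, would identify which bands collapse and should be counted.

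The inhibitor could also affect another kinase or change BNIP3L turnover through mitophagy. However, this would need to favour one form substantially to alter the ratio, and nothing here suggests that it would. A modest change in total abundance largely cancels in your within-lane comparison.

Sketch the two deferiprone lanes as essentially identical to each other and to deferiprone plus vehicle. Each should show more BNIP3L than the lanes without deferiprone, with a prominent slower band or cluster above the faster band, and the same slow-to-fast ratio within experimental scatter. The inhibitor should cause no collapse toward the faster form.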